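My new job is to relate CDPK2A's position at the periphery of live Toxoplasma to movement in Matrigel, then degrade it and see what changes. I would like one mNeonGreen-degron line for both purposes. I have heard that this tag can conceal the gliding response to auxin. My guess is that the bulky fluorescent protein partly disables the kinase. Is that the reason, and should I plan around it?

My guess is the likely explanation, but differences in how lines are built could also be responsible. I can plan around the effect without settling its cause. There is a CDPK2A mNeonGreen-degron line in which fewer parasites glide than in the parent, and auxin depletes the kinase without reducing gliding further. With HA on the degron, baseline gliding is normal and auxin roughly halves it.

HA won't let me watch the protein live, so I need two lines. I'll confirm depletion in each by immunoblot, starting at 500 µM IAA for 3 hours. Both go into Matrigel beside the untagged parent, with vehicle and auxin, for at least three biological replicates. I'll count the fraction moving, because speed would miss the defect.

If the fluorescent line starts low and responds no more than the parent, it cannot tell me that CDPK2A is dispensable, and I must describe its images as coming from impaired parasites. I'll use mNeonGreen for localisation and build the HA line for the depletion comparison.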